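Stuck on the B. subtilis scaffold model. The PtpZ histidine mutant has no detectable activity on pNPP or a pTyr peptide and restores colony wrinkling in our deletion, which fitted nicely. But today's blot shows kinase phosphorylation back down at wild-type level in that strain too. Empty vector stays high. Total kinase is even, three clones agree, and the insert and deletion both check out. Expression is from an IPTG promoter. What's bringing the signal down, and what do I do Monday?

I'd suspect residual PtpZ activity, amplified by overexpression. A PHP phosphatase missing a metal-binding histidine can look dead on pNPP and peptide yet still dephosphorylate its kinase, perhaps because docking helps or slow turnover is enough. For now, the wrinkling rescue doesn't establish a scaffold role, because it may simply follow the restored phosphorylation.

Alternatively, mutant PtpZ could bind PtkA and suppress autophosphorylation or, less likely, recruit another phosphatase. Either would preserve a noncatalytic model.

On Monday, start WT and mutant complementation strains at 0, 10, 30, 100 and 1000 µM IPTG. Score wrinkling and blot for pTyr, kinase and PtpZ, including the parental strain for native levels if you have an antibody. These promoters leak, so keep empty vector as your true zero. Needing much more mutant than WT would favour residual activity.

The more decisive test uses purified, phosphorylated kinase with the nucleotide removed. Incubate it with equimolar mutant at pH 8 and 37 °C with 1 mM MnCl2 for up to four hours beside a WT dilution series, purifying the mutant on unused resin. Include no-enzyme and EDTA controls. Loss of pTyr relative to total kinase points to catalysis. If it holds, test whether the mutant slows autophosphorylation of dephosphorylated kinase given ATP and TkmA.

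Also order primers to change the catalytic arginine in motif III to alanine, ideally at the native locus. That is a better bet for a dead PtpZ, but check that it leaves kinase pTyr at the no-enzyme level in the same assay. If that protein is stable and binds the kinase but no longer rescues, catalysis probably explains your result. If it still rescues while the kinase stays hyperphosphorylated, your scaffold model has support, so test a binding-defective mutant next.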